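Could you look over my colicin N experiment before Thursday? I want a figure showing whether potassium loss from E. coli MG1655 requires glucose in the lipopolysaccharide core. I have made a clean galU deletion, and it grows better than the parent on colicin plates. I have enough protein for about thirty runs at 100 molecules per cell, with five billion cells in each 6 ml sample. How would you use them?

Get a waaG deletion, plus ΔwaaF as your safest negative control, and confirm on the electrode that they stay flat. Both lack transferases needed to build the core as far as that glucose. Your mutant only lacks a precursor supplier, and at this dose ΔgalU responds almost like wild type, probably because some receptor remains. Used alone, it would make glucose look irrelevant. Plates cannot validate a control, since growth can either exaggerate or conceal an efflux defect.

Pilot all four strains for seven minutes with 0.83 pmol of colicin. Use washed, mid-log cells at 37°C and avoid high salt. Allow about five minutes for potassium uptake, add colicin a minute after the baseline settles, and read every five seconds.

Then collect at least three independent treated and untreated pairs per strain. Zero at addition, subtract drift and divide each initial slope by the parent's. Call a strain unresponsive only if it matches its untreated partner. If ΔgalU responds and ΔwaaG does not, examine the ΔgalU lipopolysaccharide for residual glucose.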